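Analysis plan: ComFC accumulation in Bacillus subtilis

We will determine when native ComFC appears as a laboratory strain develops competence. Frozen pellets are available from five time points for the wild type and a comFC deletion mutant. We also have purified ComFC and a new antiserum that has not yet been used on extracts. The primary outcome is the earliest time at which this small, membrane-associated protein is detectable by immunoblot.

A blot of boiled samples alone could place the onset too late or miss it entirely, because boiling in SDS can erase even a globular protein's signal while sparing the loading control. This homologue may behave differently, so our first blot will test it. We will sonicate cells on ice with protease inhibitors, add reducing Laemmli buffer, and run equal aliquots side by side after either 10–15 minutes at room temperature or 5 minutes at 95 °C. Onset will be scored using whichever treatment gives the strongest band absent from the mutant.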